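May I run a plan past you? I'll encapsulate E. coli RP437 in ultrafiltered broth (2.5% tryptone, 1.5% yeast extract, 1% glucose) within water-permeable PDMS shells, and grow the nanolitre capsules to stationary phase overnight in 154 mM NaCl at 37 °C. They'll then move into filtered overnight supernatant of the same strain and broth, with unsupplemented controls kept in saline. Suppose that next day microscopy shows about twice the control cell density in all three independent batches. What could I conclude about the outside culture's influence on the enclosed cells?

Cell density is number divided by volume, and although cells cannot leave the capsules, water can. Doubling density by shrinkage would require halving the core volume, about a 21% fall in diameter, and hence an outside osmolarity roughly twice that of saline. The capsules have already equilibrated with about 290 mOsm. The broth has no added salt, and its tryptone, yeast extract and glucose give very roughly 250 to 350 mOsm. Fermentation adds some solute, but is unlikely to approach 600 mOsm. Shrinkage should therefore contribute only modestly, and diameters in the existing images can confirm this.

The remaining question is what crosses the shell. PDMS largely excludes ions, sugars and peptides, but passes small neutral molecules such as ethanol, undissociated acetic acid, ammonia and indole. Supernatant can supply these, while saline drains them from the controls. Either effect could change cell yield through nutrition, pH or signalling.

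The likeliest reading is a real increase in enclosed cell number, about twofold relative to saline, caused by chemical exchange across the shell without cell contact. It does not identify the molecule or demonstrate quorum sensing. A fresh-broth bath would show whether the effect requires something the outside culture produced.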